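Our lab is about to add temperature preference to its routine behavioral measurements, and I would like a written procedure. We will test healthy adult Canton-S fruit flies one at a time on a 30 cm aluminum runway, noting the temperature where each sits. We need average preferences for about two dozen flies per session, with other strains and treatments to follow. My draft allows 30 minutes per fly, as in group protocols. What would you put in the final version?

Read each fly at three minutes, and hold every session in the same two-hour window. For adult Canton-S tested alone on a 30 cm gradient, that gives about the same average as waiting 10–20 minutes. Your draft would take over twelve hours, and because these flies choose warmer places as the day goes on, a fly's place in the queue would affect its score.

1. Coat the walls and ceiling of a 30 by 2.5 cm runway with Fluon so that flies stay on the floor. Keep the room near 25°C, humidity at 50–65% and lighting steady.
2. Set an 18–30°C gradient and let it equilibrate for 10 minutes. Check your infrared thermometer against a contact probe.
3. Release one fly, wait three minutes, record the temperature at its position, and retrieve it. Recheck the gradient before the next.
4. Keep to a window such as 2:30–4:30 pm. With one to two minutes of handling, you can test 24–30 flies.
5. When comparing groups, alternate them. Stagger any treatments so that all flies have the same recovery time at testing.

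The agreement between short and long trials is not established for the other strains and treatments you plan. A sluggish fly, for example, might still be on its way when you read it. For each new case, take about 12 control and 12 experimental flies and read each at 3, 10 and 20 minutes within one trial. Vary the release point, and add days to stay inside the window.

Judge any change against the effect you hope to detect. If readings drift, wait until they level off, beyond 20 minutes if necessary. If flies keep wandering, average several readings or track them. If individual readings and the gap between groups hold steady, adopt three minutes for that case too.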